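Two-colour imaging is supposed to tell us how thoroughly two peptides mix within a fiber. Exchange the dyes, however, and the answer can change. Each dye probably affects its particular peptide differently, so keeping the labels constant doesn't remove their influence.

Geneticists seeking genes whose extra copies rescue yeast defects can also be fooled. A cloned fragment may give its protein a foreign tail, producing rescue that the normal protein can't. A tagged copy can then appear to confirm it. Both fields risk crediting a molecule with the behaviour of its modified form.

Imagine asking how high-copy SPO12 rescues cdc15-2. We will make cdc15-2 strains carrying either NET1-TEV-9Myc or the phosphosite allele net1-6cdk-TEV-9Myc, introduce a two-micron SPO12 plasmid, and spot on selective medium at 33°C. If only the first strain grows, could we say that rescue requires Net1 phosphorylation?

We too are comparing two modified molecules, and a modification can gain or lose different contacts on each. Myc is our foreign tail, and the two Net1 proteins are our two peptides. If tag and substitutions together make cdc15-2 sicker, lost growth could masquerade as a blocked rescue pathway.

So we couldn't say it. Tagged net1-6cdk reportedly worsens cdc15-2, yet without the tag it suppresses. Nobody knows the mechanism, and the outcome with extra SPO12 needs testing. Our matched wild type is blind to effects requiring both alterations.

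Before making these strains, amplify the substitutions without the tag, install them scarlessly at NET1, and sequence the complete gene and native stop. Cross that allele to cdc15-2, then compare SPO12 with empty vector in both untagged backgrounds, across temperatures bracketing each strain's limit.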